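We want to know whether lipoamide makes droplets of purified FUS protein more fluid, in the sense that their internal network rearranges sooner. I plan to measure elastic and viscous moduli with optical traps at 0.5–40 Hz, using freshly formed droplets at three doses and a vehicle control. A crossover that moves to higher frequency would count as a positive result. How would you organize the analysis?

Where the moduli of a two-mode fluid cross depends on the modes' viscosities as well as their times. With times at least fivefold apart, raising the fast-to-slow viscosity ratio beyond approximately 0.25 carries the inverse crossover toward the shorter time. Your compound could therefore score positive while leaving slow relaxation unchanged.

For every droplet, fit these expressions with shared parameters, where ω is angular frequency:

G′ = η₀τ₀ω²/[1 + (ωτ₀)²] + η₁τ₁ω²/[1 + (ωτ₁)²]

G″ = η₀ω/[1 + (ωτ₀)²] + η₁ω/[1 + (ωτ₁)²]

If the short time τ₀ cannot be told from zero, keep that component as a plain viscous term, η₀ω. Run a one-mode fit alongside. Should it suffice in all groups, your original readout stands.

Where two modes do clearly better, tabulate τ₁ with its confidence interval, τ₀ and η₀/η₁. Add slower oscillations if 1/τ₁ is beneath your angular frequency range or if deleting the lowest couple of points changes τ₁. Verify the summed viscosity by particle tracking.

Conclude that lipoamide speeds slow relaxation only if τ₁ drops relative to vehicle by more than the uncertainty across independent preparations.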